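Compare mTOR inhibitors before linking NRF2 induction to mTOR

In HEK293T cells at normal oxygen, the mTOR inhibitor PP242 prevents drug-induced NRF2 accumulation, while Torin1, rapamycin, and serum and amino acid deprivation leave it intact. Relying on PP242 alone can therefore make mTOR look essential and send you after a mechanism that other inhibitors do not support. Results differ between labs, so check this in your own cells.

The likely explanation is that PP242 acts on something other than mTOR, although the responsible target is not established. It remains possible that PP242 simply suppresses mTORC1-dependent 4E-BP1 phosphorylation, and with it NRF2 translation, more completely.

Either way, compare treatments before attributing the effect to mTOR. Run vehicle, your usual PP242 dose, Torin1, rapamycin, and serum and amino acid deprivation side by side, each with and without four hours of your NRF2 activator, at constant oxygen. Conventional starting doses are 250 nM Torin1 and 20–100 nM rapamycin. Torin1 matters most because, like PP242, it inhibits the active site, whereas rapamycin and starvation can inhibit incompletely.

Blot NRF2 and a loading control in independent repeats, with phospho-S6K1 and phospho-4E-BP1 as mTORC1 markers and phospho-AKT Ser473 for mTORC2. Calculate induction as normalized NRF2 with activator minus that without, and compare each treatment with vehicle. Loss of the markers confirms mTOR inhibition, but does not show that it caused any change in NRF2.

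To help separate the explanations, titrate PP242 and Torin1 until Torin1 suppresses all three markers at least as strongly as PP242. Include Torin1 doses severalfold above where the bands vanish, since blank lanes can hide residual activity. If only PP242 blocks induction, report a probable off-target effect. If both block it as the markers fall, mTOR involvement is plausible and needs genetic confirmation. If neither blocks it despite near-complete marker loss, report no detectable mTOR requirement under these conditions.

The discrepancy concerns NRF2 protein after about four hours of activator. Whether it extends to other cell types, prolonged inhibition, genetic loss of mTOR signaling or NRF2 target genes is not established.

PP242 alone is enough if you only want to know whether that compound prevents induction, or need a positive control for loss of the phosphorylation markers. Pursue a mechanism downstream of mTOR when PP242, Torin1 and genetic loss of mTOR signaling all block induction. If you have only PP242 data, report the effect as that of PP242, and run the comparison before naming mTOR as the cause.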